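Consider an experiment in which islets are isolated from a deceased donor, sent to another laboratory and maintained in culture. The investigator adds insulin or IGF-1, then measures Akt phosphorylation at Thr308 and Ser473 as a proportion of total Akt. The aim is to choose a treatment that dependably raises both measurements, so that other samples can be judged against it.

Signal passes from receptor through IRS to Akt, so, roughly, response = receptor activation × IRS coupling. Handling stress may sustain mTOR/S6K1 activity, which suppresses coupling even without diabetes. Ligand raises only the first factor, and that saturates, leaving the product small. Both factors must therefore rise together. Give 100 ng/mL IGF-1 for 90 minutes with MSDC-0160, piloted at 10, 20 and 50 µM, to damp mTOR. Because laboratories disagree on how widely this holds, test the prediction that the combination exceeds vehicle and ligand alone at both sites.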